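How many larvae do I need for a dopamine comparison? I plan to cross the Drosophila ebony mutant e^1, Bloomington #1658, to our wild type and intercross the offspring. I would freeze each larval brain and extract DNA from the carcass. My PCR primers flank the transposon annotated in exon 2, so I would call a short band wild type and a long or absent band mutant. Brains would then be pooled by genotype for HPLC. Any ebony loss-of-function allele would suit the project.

Best answer: A band's size reports only on the DNA that your primers amplify, and it need not match an allele's annotation. In e^1 stocks #1658 and #8443, PCR across that exon 2 site yields a product of about wild-type length. Your rule would put mutant brains in the wild-type pool, however many you collected. Results differ between labs, so test your flies before crossing.

1. Extract DNA from dark-bodied homozygous e^1 adults, wild-type adults and known heterozygotes, using the extraction planned for the carcasses.
2. Run your primers on all three, with a reaction containing no template. If that reaction gives a band, remove the contamination and repeat.
3. If the three genotypes give distinct patterns, keep your allele and primers.
4. If the mutant lane is empty, confirm that its DNA amplifies at another locus. Then try long-range PCR, or add a primer inside the transposon to detect its junction with the gene.
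5. If the mutant amplifies but it or the heterozygote resembles wild type, drop the assay. Since any loss-of-function allele suits you, order e^11, Bloomington #497. Primers flanking its deletion give a product about 500 bp shorter than wild type.
6. The e^11 assay isn't established for heterozygotes or single animals, so confirm that one known heterozygous carcass gives both bands.
7. If you switch, verify loss of Ebony by western blot beside wild type. Adult e^11 males have elevated mRNA despite lacking detectable protein, so transcript levels would mislead you.

Outcrossing to your control strain for six generations is a workable way to limit background effects. A different allele could also change the phenotype, so confirm any key dopamine difference by RNAi, for example with Bloomington #28612.

Once the controls separate, start the cross, expect about a quarter of the intercross larvae to be homozygous mutants, and set your sample size from the variation among pilot pools.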